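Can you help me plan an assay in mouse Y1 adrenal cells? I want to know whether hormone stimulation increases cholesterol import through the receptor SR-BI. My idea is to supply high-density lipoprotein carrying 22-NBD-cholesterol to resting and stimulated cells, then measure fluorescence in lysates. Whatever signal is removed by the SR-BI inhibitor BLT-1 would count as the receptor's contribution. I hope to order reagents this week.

Cholesterol probes with different labels can respond quite differently to one inhibitor. In differentiated intestinal Caco-2 cells given taurocholate micelles, 10 µM BLT-1 takes away more than half the uptake of 21-methylpyrenyl-cholesterol, a pyrene probe, and none of the uptake of 22-NBD-cholesterol. Your cells and carrier may or may not share that split. If they do, your subtraction would give zero even with an active receptor, so NBD alone cannot justify a negative conclusion.

1. Compare tracers before studying the hormone in earnest. Give NBD and pyrene separately on your lipoprotein at 5 µM, with and without BLT-1, in both resting and stimulated cells. You can use radiolabelled cholesterol in place of pyrene.

2. As a starting readout, wash with 2 mM taurocholate in buffer and lyse with 0.5% SDS. Prepare standards in Y1 lysate. Excite pyrene at 330 nm and read at 400 nm, and use 470 and 530 nm for NBD.

3. Should only the comparison tracer respond, calculate replicates from its effect and variance. Attribute the response to SR-BI only if knockdown diminishes it.

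4. Should NBD respond, make sure the cells are viable and repeat without SR-BI. A response that vanishes makes NBD a candidate, whereas one that remains suggests a different cause.

5. Should neither respond, verify the BLT-1 stock and receptor expression, and reconsider the carrier.

6. Test NBD before using it as a passive baseline, since different labs reach different results with it. SR-BI deletion can lower its uptake in mouse macrophages, and so can roughly 50–100 µM ezetimibe, an inhibitor of the transporter NPC1L1, in Caco-2. Use ezetimibe and SR-BI knockdown for that test in Y1.

Order small amounts of both probes this week, and buy in bulk once you know which one reports the receptor.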